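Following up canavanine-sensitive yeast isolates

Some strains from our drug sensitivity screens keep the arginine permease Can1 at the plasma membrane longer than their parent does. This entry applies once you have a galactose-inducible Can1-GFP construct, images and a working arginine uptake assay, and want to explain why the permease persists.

1. Limit synthesis with glucose, because cycloheximide can hide recycling.
2. Internalize Can1 in vps37Δ cells, then compare its return with and without 0.1 mg/ml cycloheximide. Continue only if the drug blocks return, since this effect is known for Fur4 and may not transfer.
3. In isolate and parent, trigger clearance separately with arginine and with cycloheximide, checking that both work in the parent.
4. Plot log percent initial uptake against time. Slower loss in cycloheximide suggests impaired internalization. A delay only with arginine suggests increased recycling, which the drug removes.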